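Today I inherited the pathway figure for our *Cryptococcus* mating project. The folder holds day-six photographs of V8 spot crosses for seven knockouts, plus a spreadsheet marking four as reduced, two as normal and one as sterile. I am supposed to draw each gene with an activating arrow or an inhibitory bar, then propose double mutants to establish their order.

Every double mutant I choose depends on those signs, so what do the photographs establish? Spots are adequate for complete sterility. The four reduced strains worry me, though. A knockout freed from repression can be filamenting about 8 hours after mixing and still end up with less fringe than wild type. I could draw an arrow where a bar belongs.

I need to see the beginning, among uncrowded cells. I'll mix partners one to one, equalize counts, and find a dilution that separates cells without stopping wild-type filamentation. I'll spread each mixture by tilting a slide thinly coated in V8, then keep everything humid at 26°C under the same light.

My first look will be around hour 8, while wild type is nearly bare, followed by hours 18 and 44. I'll score filaments per microcolony in equally sparse interior fields. Early and abundant filaments earn a bar, while delayed and scarce ones earn a provisional arrow.

The precedent is one largely qualitative case, and other groups' experience is mixed. I'll check each sign by overexpression before planning doubles.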